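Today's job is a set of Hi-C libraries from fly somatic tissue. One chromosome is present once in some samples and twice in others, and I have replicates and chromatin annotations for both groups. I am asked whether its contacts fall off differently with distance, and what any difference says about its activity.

The standard move is to match coverage and attribute any remaining slope change to activity, but that overlooks the missing pairing partner. An unpaired fibre apparently flexes more, gaining relatively more distant contacts without any change of state. Phased reads cannot mimic this, because those chromosomes folded while paired.

I will still equalize raw cis coverage, balance chromosomes separately, and fit log median contacts against log distance over about 50–375 kb, using paired chromosomes to gauge normal variation.

Then I need two polymer simulations with identical state-labelled 10 kb beads. One starts the homologs together, tethered at all active, 75% of Polycomb and 50% of other beads. The other starts them apart and lets them refold untethered. Counting contacts within 160 nm over a few hundred trajectories will give me a pairing-only slope shift, which I expect to be towards shallower decay.

That expectation comes from a single model, so I will check my inactive chromatin. If it flattens too, lost pairing fits, and I cannot credit activity alone.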